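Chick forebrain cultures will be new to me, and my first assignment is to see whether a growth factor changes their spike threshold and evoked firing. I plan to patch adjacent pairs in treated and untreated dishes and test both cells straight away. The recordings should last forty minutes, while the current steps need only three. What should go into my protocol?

Every paired recording begins with a pressurized pipette indenting one neuron beside another. In dense rat cortical cultures, that mechanically triggers a calcium plateau in about a third of neighbors, briefly increasing excitability while input resistance looks stable. Waiting restores roughly baseline values there.

I will assume chick cultures could respond similarly, so immediate testing risks distorting my comparison. With recording time to spare, the precaution is cheap. In both groups, I will seal with weak suction, exclude injuries and premature break-ins, and start the steps 10 minutes after the second seal.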